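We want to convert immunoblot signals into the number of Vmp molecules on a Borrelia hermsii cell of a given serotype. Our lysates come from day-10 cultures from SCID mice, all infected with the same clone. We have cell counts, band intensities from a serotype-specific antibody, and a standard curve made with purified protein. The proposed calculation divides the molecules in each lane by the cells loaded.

Dividing straight away would underestimate the copy number wherever some cells express another Vmp. If founder cells carry m molecules each and variants make up a fraction f, N cells supply M = mN(1 − f) molecules. Hence m = M/[N(1 − f)].

Can we neglect f? Variants arise by spontaneous gene conversion, so removing antibodies leaves their source intact. With switching rate r and g generations of equal growth, f is approximately rg, which suggests a few percent at most. That estimate is unsafe, because the rate may be higher and growth unequal. Although evidence is limited, expect most day-10 cultures to show mixtures on routine typing, with f unknown.

We must therefore make f small and check it. Harvest earlier, limit outgrowth, and compare each culture's expression-locus digest and trace with the inoculum's. Pilot day 3 first, since its support comes only from immunocompetent mice. Finally, n sequenced amplicon clones all miss the variants with probability (1 − f)^n, so catching a 5 percent fraction with 95 percent probability requires about 60.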